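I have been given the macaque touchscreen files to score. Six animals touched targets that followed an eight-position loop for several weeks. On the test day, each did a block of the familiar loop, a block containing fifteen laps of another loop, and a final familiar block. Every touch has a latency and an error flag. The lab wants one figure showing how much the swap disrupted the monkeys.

My first thought is to subtract the outer blocks from the middle one, but fifteen laps leave plenty of time to adjust. Late laps could pull the middle block down, while settling back into the familiar loop could push the baseline up. Both would make the disruption look too small.

I'll commit now to a two-lap window, skipping any opening touches that cannot be predicted. Then I'll plot median correct latency for every lap of all three blocks.

Each animal's initial cost will be its early swap median minus its median over the last familiar laps before the swap. If the monkeys start blocks sluggishly, I'll use that familiar block's opening window instead. Adaptation will be early minus late swap latency, with equal windows, less the same difference in the preceding block. Recovery gets its own panel, and the first three return laps stay out of any baseline.

The expectation of adjustment within two or three laps comes from limited human gaze evidence, so monkeys may differ. I'll report the whole-block score too, and prefer it if the swap curve is flat.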